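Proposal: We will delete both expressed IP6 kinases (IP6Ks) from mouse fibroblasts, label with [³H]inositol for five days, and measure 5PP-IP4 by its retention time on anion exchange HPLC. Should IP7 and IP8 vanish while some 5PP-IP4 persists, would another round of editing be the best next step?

Review: Retention time alone names this compound, and anything travelling alongside inherits the name. An oligonucleotide drug's "albumin" peak can likewise persist in albumin-free plasma, possibly because similarly sized proteins carry it. Your leftover counts could be another inositol phosphate, making good clones look like failures.

In a human line, complete IP6K loss strongly reduces this peak even in untreated cells, yet leaves an unidentified remnant. I suspect the same in mouse, so check before editing again. Run standards and integrate the earlier minor IP5 peak separately, since it may rise and mask the fall. Normalize to lipid counts and estimate the IP6K-dependent share as one minus the knockout-to-wild-type ratio. Then try a DIPP phosphatase on the remnant, which should survive if it lacks a pyrophosphate.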